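Dear colleague,

The Jaccard index is meant to show how repeatably populations evolve. It divides the mutated genes they share by all their mutated genes. Short-lived mutations private to one population enlarge only the denominator, so a treatment with many looks less repeatable, even when its lasting changes are just as parallel. An incidental quantity has passed for the one of interest. I thought of this on reading your thesis outline.

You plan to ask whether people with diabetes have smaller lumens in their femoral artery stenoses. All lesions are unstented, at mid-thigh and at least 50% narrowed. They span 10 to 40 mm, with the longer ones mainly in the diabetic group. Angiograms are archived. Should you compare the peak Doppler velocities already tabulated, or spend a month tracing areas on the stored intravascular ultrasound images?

Your groups differ in a second respect, and if that enters your measure, it will be read as the difference you seek. Velocity stands where the index stood, and length where the short-lived mutations did. Diabetes could get the blame for tightness that isn't there.

My grounds come from the neck. In carotid stenoses of at least 50%, lesions longer than about 7 mm can show higher velocities with increasing length at the same area, contrary to resistance arguments. This is unexplained and not found everywhere, so in the thigh it is only a suspicion.

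Trace the areas, and base your comparison on them. Also take total lesion length from the angiograms, since intravascular probes slide with each heartbeat. Before using velocity as a substitute, fit it against length divided by area, with your own coefficients, and check whether that beats area alone in held-out patients.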